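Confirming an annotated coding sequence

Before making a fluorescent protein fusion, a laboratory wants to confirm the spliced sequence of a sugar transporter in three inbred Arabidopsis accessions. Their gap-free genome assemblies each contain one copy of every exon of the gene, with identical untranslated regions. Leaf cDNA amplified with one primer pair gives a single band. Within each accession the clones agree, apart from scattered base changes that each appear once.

Each assembly shows a single copy of every exon, and the untranslated regions are conserved. Clone majorities can mislead when duplicated first exons supply different 5′ untranslated regions that amplify unequally, which is why uncharacterised accessions warrant two forward primers. These plants have no second copy for a primer to favour, so the existing pair is sufficient. Align the clones, take the majority sequence, and check it against that accession's assembly. Treat the isolated changes as probable copying or sequencing errors, and build the fusion from a clone that matches the consensus.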